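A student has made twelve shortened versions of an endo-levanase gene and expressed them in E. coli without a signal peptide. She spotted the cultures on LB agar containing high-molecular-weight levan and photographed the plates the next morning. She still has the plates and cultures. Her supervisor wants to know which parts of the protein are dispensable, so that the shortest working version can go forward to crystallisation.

**1. Which constructs should she count as possibly working?**

She should count every construct with a cloudy halo, a clear zone or both. Partial digestion can make levan agar more turbid, so even a very active clone may clear nothing. The likely progression is from unchanged to cloudy to clear. If she scores only clearing, she may call a working construct dead and wrongly conclude that the deleted region is essential.

**2. How does she establish that a candidate cuts within the chains?**

She needs LB agar containing 5 g/L dialysed levan, with 0.5 mM IPTG if induction is required. If her plates lack controls, she repeats them with 5 µL spots of overnight cultures, including the empty vector, and about 20 µg of purified enzyme in 5 µL if available. After a night at room temperature, she records cloudy and clear zones separately.

She cuts plugs beneath the growth, within each zone, at its border and far away, and melts them at 100°C. She loads 0.5 µL of each on a silica thin-layer plate beside levan, fructose, sucrose, 1-kestose and nystose. In a fume hood, she develops it twice in chloroform, methanol and water (90:65:15 by volume). She dips it in water-saturated butanol containing 3% urea and 1 M phosphoric acid, then heats it at 120°C for 10 minutes.

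Intact levan remains at the origin. An oligosaccharide ladder missing from distant and empty-vector plugs supports endo-cleavage. Fructose alone suggests exo-cleavage, although prolonged endo-digestion also yields fructose and disaccharide. A liquid time course resolves doubtful cases.

**3. How should she choose the construct to crystallise?**

She should compare confirmed constructs by initial reducing-sugar release and take the shortest that retains good activity. Halo clarity is unsuitable for ranking them. Because the plate appearances are known for only one enzyme and one levan, she should also check apparently unchanged spots before declaring any region essential.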